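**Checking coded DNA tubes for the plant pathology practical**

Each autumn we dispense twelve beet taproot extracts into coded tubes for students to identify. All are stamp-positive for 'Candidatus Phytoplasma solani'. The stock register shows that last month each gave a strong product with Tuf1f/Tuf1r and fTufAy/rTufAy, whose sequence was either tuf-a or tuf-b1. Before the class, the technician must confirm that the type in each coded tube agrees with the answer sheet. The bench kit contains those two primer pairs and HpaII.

Use the kit as it stands. Uncharacterised beet extracts need more, because almost half may fail with these primers and require fusAF1/tufBR1 followed by fusAF2/tufBR1. They also need TaiI or sequencing to expose tuf-d. Here, the register establishes that every stock amplifies with the ordinary primers and contains one of two types that HpaII tells apart.

1. **Set up the outer reaction.** Start with 20 ng DNA and 0.4 µM each of Tuf1f and Tuf1r in 25 µL. Include tuf-a and tuf-b references so that their products match those of the samples in length.
2. **Carry a water control through both rounds.** Nested PCR readily amplifies stray product, which could give a tube the wrong identity.
3. **Run the inner reaction.** Dilute the first product 1:30 and transfer 1 µL into a fresh mixture containing fTufAy/rTufAy. Dilution limits carryover of the outer primers.
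4. **Inspect the products on 1% agarose.** Look for a band of about 940 bp, since a readable digest needs ample product. If one is missing, check the dispensing and reaction setup, because that stock is known to work with these primers.
5. **Incubate with HpaII at 37°C.** One enzyme is sufficient, as even a swap between tubes could not introduce tuf-d from this panel.
6. **Separate the digests on 8% polyacrylamide.** Load the references on the same gel, so that patterns can be matched directly and poor cutting is easier to spot.
7. **Score each lane before opening the answer sheet.** This keeps expectations from influencing the reading. Replace any mismatched tube from its stock and test the replacement.
8. **Sign off the set.** Record the date and file the gel image for the demonstrators. Reconsider the choice of primers and enzymes whenever new field material joins the panel.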